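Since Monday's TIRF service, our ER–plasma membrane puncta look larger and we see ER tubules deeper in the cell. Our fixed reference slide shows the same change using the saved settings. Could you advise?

Your evanescent field is almost certainly deeper than before, or you have slipped into oblique illumination. The fixed slide puts the change in the microscope, and realignment probably means that your saved position now gives a different angle.

1. Recalibrate the angle for each laser. Using cells in aqueous medium, increase it until the deep tubules vanish, then go slightly further. Hard-set mountant is unsuitable for this because its higher refractive index changes the critical angle.

2. If no angle gives clean TIRF, or the field is uneven, the beam is probably off-centre or poorly focused at the back focal plane. Run the alignment routine or ask the engineer to correct it.

3. If the tubules disappear but puncta remain large, check the correction collar, immersion oil, magnification changer and camera binning. Imaging 100 nm beads will show whether resolution has suffered.

For a quick check, use fluorescent beads in water. In good TIRF, those on the glass stay bright while floating ones only flash briefly into view.

If you can't recover the old appearance, send the engineer your before and after reference images and request a return visit. Save new presets once it matches, and don't pool puncta sizes or intensities acquired since Monday with earlier data.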